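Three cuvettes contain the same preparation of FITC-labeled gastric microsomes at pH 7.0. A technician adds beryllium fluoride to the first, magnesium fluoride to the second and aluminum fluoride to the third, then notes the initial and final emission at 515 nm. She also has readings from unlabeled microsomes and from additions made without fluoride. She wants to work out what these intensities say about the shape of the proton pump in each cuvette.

After correction for background, dilution and drift, write fluorescence as F = N × b × q. Here N is the amount of dye, b is its conformation-dependent brightness, and q is the fraction of emission surviving nonspecific quenching, initially 1.

If conformation changes brightness by a fraction c, then

(plateau − baseline)/baseline = (1 + c)q − 1.

This equals c only when q remains 1. Since c is smaller than about 0.1 in either direction, even 10% quenching turns a genuine rise into a fall. Aluminum fluoride can lower q substantially, by an unproven mechanism, leaving one measurement with two unknowns.

The controls cannot supply q. Without label, N is zero, and without fluoride, the quencher never forms. Free dye exposed to the complete mixture can reveal interference, but its q need not equal that of bound dye, so it provides no correction.

Therefore, exclude aluminum fluoride and study its state structurally or through radiolabeled antagonist binding. Measure c for true E2P using 5 mM MgCl₂ and 5 mM phosphate without potassium, then compare the beryllium and magnesium fluoride values with it in sign and magnitude.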